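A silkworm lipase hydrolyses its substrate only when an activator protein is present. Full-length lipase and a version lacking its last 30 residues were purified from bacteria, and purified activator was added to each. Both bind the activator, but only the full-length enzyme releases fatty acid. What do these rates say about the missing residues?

At saturating activator, rate per enzyme equals f × k, where f is the fraction in working condition and k is that fraction's rate. Zero could come from either factor. If the activator prevents aggregation, a truncation made alone may have f near zero yet still bind. The full-length control says nothing about that f, since its tail may aid recovery. Therefore, protect f during synthesis: co-express each construct with activator, isolate unaggregated complexes, and compare rates with the mixtures. Restored activity shows that k survives the deletion, although chaperoning remains an inference.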